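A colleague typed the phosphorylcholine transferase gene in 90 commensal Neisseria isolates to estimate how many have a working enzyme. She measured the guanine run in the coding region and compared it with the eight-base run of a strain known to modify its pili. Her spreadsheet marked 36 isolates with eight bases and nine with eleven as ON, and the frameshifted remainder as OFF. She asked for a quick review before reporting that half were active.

Most people would start by checking the frame, as she did. However, eleven bases also encode an extra glycine, which can be enough to eliminate detectable modification. That evidence is limited to one enzyme, so relabel those nine isolates "in frame, function unresolved" and report 40% to 50% predicted active. To settle the matter, blot denatured samples from several independent eleven-base isolates with active and frameshifted controls, confirming tract length and the presence of pilin. Count eleven as ON only if the modification consistently appears, and as OFF if it is consistently undetectable.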